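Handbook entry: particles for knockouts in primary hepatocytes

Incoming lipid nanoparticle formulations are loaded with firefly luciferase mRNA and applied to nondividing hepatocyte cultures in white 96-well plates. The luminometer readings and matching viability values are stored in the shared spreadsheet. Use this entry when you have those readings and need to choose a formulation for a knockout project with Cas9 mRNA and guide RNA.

1. Retain tolerated formulations even if their signal is modest. Performance depends on cargo, so a severalfold luciferase lead can reverse for editing.
2. Load each with Cas9 mRNA and the same modified guide, 1:1 by mass, because luciferase cannot show whether both RNAs work together.
3. Treat triplicate wells at two doses, since saturation can conceal differences.
4. Sequence at one matched time and rank by mean indel fraction, alongside viability. Light output has no established conversion to editing.
5. Repeat with fresh particles and cells before stocking up, because batches vary.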